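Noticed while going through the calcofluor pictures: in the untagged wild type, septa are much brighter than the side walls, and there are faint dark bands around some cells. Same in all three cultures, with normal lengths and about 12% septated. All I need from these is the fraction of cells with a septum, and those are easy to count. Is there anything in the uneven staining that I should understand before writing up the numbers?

No, this is what normal calcofluor staining looks like, assuming these are fission yeast, and you can write up the counts as they are. About 12% septated is in the usual range for an asynchronous, exponentially growing wild type, and the normal lengths and agreement between three cultures support that.

There are two ordinary reasons for the uneven appearance:

1. The septa are bright because calcofluor binds especially well to the linear beta-1,3-glucan of the primary septum. The side walls contain much less of it, so they stain weakly. Growing tips are often somewhat brighter than the sides.

2. The dark bands are almost certainly birth scars, which mark the sites of earlier divisions and take up little dye. Cells carry different numbers depending on their history, and the bands lie further from the end as the tip grows beyond them. That is why they are obvious in some cells and not in others.

Neither affects your measurement. Count a cell as septated when it has a bright line across it, and ignore the dark bands. The only real judgement calls are partial septa and daughters that have begun to separate. A reasonable rule is to include partial and complete septa, count each septated cell once, and score a pair as two unseptated cells once they have clearly split apart. Whichever rule you used, keep it the same throughout and state it in the methods.

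Report the septation index as the mean and standard deviation of the three cultures, with the number of cells scored in each. A few hundred per culture is usual, and at 12%, counting 300 cells gives a sampling error of about two percentage points, so small differences between cultures are expected. Include the medium, temperature and cell density at harvest, since the index falls as cultures approach stationary phase. The staining pattern needs no special explanation in the text, and there's no reason to repeat the imaging.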